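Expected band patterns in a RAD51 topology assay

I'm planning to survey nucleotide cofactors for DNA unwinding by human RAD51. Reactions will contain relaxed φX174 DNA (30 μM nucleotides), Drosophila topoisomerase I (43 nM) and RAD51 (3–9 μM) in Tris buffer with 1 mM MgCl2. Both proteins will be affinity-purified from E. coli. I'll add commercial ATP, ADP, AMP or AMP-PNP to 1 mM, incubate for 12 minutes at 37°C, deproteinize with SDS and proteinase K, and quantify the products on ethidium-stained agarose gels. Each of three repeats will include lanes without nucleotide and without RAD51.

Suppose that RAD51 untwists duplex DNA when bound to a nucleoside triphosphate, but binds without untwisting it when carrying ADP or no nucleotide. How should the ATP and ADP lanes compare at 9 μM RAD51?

The ATP lane should show a strong, fast-migrating band of highly negatively supercoiled DNA. The ADP lane should retain the slower ladder of relaxed topoisomers, like the lanes without nucleotide or RAD51.

The DNA amounts to 15 μM base pairs, so at about three base pairs per protomer, 9 μM RAD51 is enough to coat it. With ATP, the filament untwists the duplex and topoisomerase I removes the compensating positive supercoils. Deproteinization then leaves an underwound circle. Binding without untwisting leaves the linking number unchanged.

Could ATP in the ADP reaction blur this contrast? Even 1% contamination would supply only 10 μM ATP, competing for the same site with a hundredfold excess of ADP. Few protomers would carry it, whereas the fast band requires long stretches of untwisted filament. Making much more ATP would require appreciable carryover of an enzyme such as adenylate kinase, which there is no particular reason to expect in these affinity-purified proteins. The two lanes should be easy to tell apart.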